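When a complex binds in two orientations, it is natural to mutate one interface and validate the mutant by single-molecule FRET (smFRET). Wild type shows two peaks and the mutant shows one, so the mutation looks like a complete knockout. Yet the "blocked" orientation can still be the majority in a dye-free measurement.

This happens in the Ruminococcus champanellensis XMod-dockerin–cohesin complex, with DBCO-Alexa Fluor 647 at dockerin's C-terminal position 199 and Cy3b at cohesin position 154. The dockerin mutant R191A/L195E shows no smFRET peak for its targeted orientation, mode A. In dye-free pulling by atomic force microscopy, about two thirds of mutant complexes still bind in mode A, only modestly fewer than for wild type. Labeled wild type keeps both peaks, but shows much less mode A than dye-free pulling does. Two wild-type peaks therefore don't prove that a label is harmless.

The acceptor label on dockerin selectively disfavors mode A in the mutant, even though it sits at a terminus. Whether the fluorophore or its attachment chemistry is responsible isn't established. Don't assume that labeling explains the whole gap, since pulling after a 200 ms contact may sample a different population from the one in solution.

Not every mutant gives a false knockout. R140A/M144E targets the opposite orientation, and both dye-free pulling and smFRET with these labels show that little of that orientation remains. How common or large the bias is with other dyes, sites and complexes isn't established, so don't treat them as safe. Using smFRET fractions directly is still right when you will use the same labeled protein under similar conditions, or when labeling is known not to shift that variant's populations.

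Otherwise, measure the mutant itself, labeled and unlabeled, with one readout that doesn't depend on the dye, matching your intended buffer and binding time as closely as possible. This exposes a surviving orientation and separates the label's effect from differences between assays. For this complex, and as a starting point for similar ones, pulling at 400 nm/s with site-specific tethers works: keep traces in which a ddFLN4 marker domain unfolds on each partner, and count both high-force ruptures and low-force ruptures after XMod unfolding as mode A.

If you will use the mutant without dye, call it a knockout only when the orientation is missing from the unlabeled mutant in an assay that detects it in wild type.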